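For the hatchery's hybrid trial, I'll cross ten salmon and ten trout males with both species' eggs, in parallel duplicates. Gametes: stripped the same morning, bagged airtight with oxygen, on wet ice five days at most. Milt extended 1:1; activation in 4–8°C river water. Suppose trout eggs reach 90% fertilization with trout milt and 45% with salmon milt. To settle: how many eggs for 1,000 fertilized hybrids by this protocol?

If you scaled up and fell short despite good controls, I would look first at storage. Milt loses fertility on ice, and salmon milt could decline faster than trout milt, which the 90% trout control would not reveal. However, your salmon milt also goes onto salmon eggs in parallel, so a serious decline would show there. Chilled storage under oxygen for a few days is also routine for salmonid gametes, provided the milt lies in a shallow layer and doesn't freeze. Most importantly, any storage loss is already included in the 45%. It could affect how much of the gap you attribute to species incompatibility, but it would only upset your egg estimate if production used appreciably older gametes than the trial did.

The step those controls really cannot see is whether an egg scored as fertilized is a hybrid. Foreign sperm can occasionally trigger development without contributing its genome, and stray trout milt could produce pure trout. Either would need to account for roughly a tenth of the developing eggs to matter much for planning. Salmon and trout form true hybrids readily, and untreated sperm used in separate crosses should make both routes rare. Ten males also give reasonable protection against one unusually compatible sire setting the rate.

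Neither concern changes the calculation, so use the observed hybrid rate directly. Dividing 1,000 by 0.45 gives about 2,225 trout eggs fertilized with salmon milt, with no further correction for the 90% control. I would set about 2,500 for a working margin, which still reaches the target at 40% fertilization, and keep the sperm-to-egg ratio and storage times as in the trial. That gives you 1,000 fertilized hybrid eggs, while a target of 1,000 hatched fry would need a separate allowance for survival.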